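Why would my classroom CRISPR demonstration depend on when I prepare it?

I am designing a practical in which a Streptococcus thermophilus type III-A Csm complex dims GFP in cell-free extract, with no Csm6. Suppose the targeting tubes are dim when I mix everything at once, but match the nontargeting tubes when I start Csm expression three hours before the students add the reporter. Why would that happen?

Pre-expression can erase repression by Ligilactobacillus salivarius Csm without Csm6. The evidence is thin, so for your species it is a possibility to test. Nobody knows the cause. Csm might fall behind new transcripts in aging extract, or the dimming might reflect an antisense effect or expression burden that fades.

Run targeting and nontargeting guides under both schedules, in triplicate, from one lot of mix, and inspect raw fluorescence alongside ratios. Include Csm-free and catalytically dead controls before telling students they are seeing cleavage. If the difference holds, have the class add all plasmids together.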